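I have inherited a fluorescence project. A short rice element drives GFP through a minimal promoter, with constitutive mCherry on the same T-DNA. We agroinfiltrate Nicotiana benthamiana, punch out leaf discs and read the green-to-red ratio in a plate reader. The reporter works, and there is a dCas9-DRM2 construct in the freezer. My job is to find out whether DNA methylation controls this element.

Using DRM2 alone would assume that the T-DNA stays unmethylated. Whatever instrument I use, the leaf may methylate the element first, and a real dependence could then give no response to DRM2. My most important addition is therefore dCas9 fused to the human TET1 catalytic domain, to remove methylation.

I will keep the minimal promoter, since the element alone may be silent. Editing seems local, so central and terminal guides get separate infiltrations. Each guide, and a scrambled one, will be paired with active TET1, dead TET1 and plain dCas9. I will also run active and dead DRM2, in case the element escapes host methylation. A minimal-promoter-only reporter and a known methylation-independent element should both stay unresponsive.

From discs of the same leaf, I will use the normalized fluorescence to calculate R = (targeting/scrambled with active TET1) ÷ (targeting/scrambled with dead TET1), then test log R against zero across plants. Below one, methylation supports activity, and above one, it represses activity. DRM2 reads the opposite way. A similar shift with dead enzyme or plain dCas9 points to binding.

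The evidence for host methylation is thin and indirect, and weak DRM2 could mimic it, so I cannot predict an effect size. I will bisulfite sequence the reporter with scrambled and targeting guides. A high baseline favors the TET1 test, and a low one favors DRM2. No null counts unless methylation moved.

If the leaf looks saturated, I will test added methylation in Saccharomyces cerevisiae, which has none of its own. That means integrating the element upstream of an aureobasidin A resistance gene, expressing dCas9-MQ1(Q147L), and comparing growth on the drug with targeting and scrambled guides across at least eight colonies. Methylation inhibitors should reverse a real effect. Yeast lacks plant regulators, so a negative there would leave my question open.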